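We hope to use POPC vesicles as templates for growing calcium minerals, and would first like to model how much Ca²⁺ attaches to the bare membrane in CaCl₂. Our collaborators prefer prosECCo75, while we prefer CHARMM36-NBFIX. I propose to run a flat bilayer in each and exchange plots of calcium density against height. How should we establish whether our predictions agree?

Exchange counts of calcium ions in direct contact with the lipids. On POPC, your density plots will resemble each other even though your NBFIX membrane holds far fewer bound ions than theirs.

Both groups should use one rule, under which an ion is attached if any phosphate or carbonyl oxygen is within 0.325 nm. Average the number attached, divide by the lipid count, and graph it against the calcium concentration well out in the water. Judge your agreement from those graphs at a shared bulk concentration.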